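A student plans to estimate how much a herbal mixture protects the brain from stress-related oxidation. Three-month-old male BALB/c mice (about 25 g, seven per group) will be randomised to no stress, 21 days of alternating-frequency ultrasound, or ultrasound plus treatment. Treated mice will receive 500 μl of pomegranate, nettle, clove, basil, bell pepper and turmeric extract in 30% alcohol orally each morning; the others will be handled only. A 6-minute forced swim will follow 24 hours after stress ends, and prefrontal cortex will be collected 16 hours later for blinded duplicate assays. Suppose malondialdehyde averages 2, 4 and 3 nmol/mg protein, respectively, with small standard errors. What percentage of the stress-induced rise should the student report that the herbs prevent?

The arithmetic gives (4 − 3)/(4 − 2), or 50%, but follow what goes into the mouse. Each 500 μl dose contains 150 μl of ethanol, about 120 mg, or roughly 4.7 g/kg. That is a heavily intoxicating dose, given daily to the treated group alone.

The ethanol reaches the brain and clears over several hours. Meanwhile, sedation could blunt the response to ultrasound and alter sleep and feeding, lowering the oxidation that stress generates. Its metabolism also produces acetaldehyde and oxidants, which could raise malondialdehyde and hide a larger herbal benefit. Little ethanol should remain at collection, so direct assay interference is unlikely, but three weeks of effects on the tissue can persist. Malondialdehyde is itself metabolised or bound to protein, so the final number reflects removal as well as production. A shift of just 0.5 nmol/mg from the solvent would move the herbal estimate to 25% or 75%, and that is plausible at this dose.

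The student should not report any percentage for the herbs. The data show only that the rise was 50% smaller with the whole alcoholic preparation and dosing procedure. Isolating the herbs requires a stressed group given identical vehicle, preferably in a repeat with the ethanol removed or greatly reduced.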